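Measurements drawn from one source can be wrong in unison. Today's reading was on phage genomes: in Ion Torrent data, a stack of read edges and a change in coverage can both mark an end inside the real one. Nobody knows why terminal sequence goes missing. Sequencing the phage DNA directly bypasses the library behind both signals.

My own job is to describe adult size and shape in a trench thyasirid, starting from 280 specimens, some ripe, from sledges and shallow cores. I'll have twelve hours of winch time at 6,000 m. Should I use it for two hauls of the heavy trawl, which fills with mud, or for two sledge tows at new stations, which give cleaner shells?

New stations would reuse my existing route to the animals, so any omission would recur. Shallow catches are my library, and their upper size is my apparent genome end. If large clams are buried, rare or patchy, I'll stop short too.

I'll trawl, because small, ripe specimens can't establish final size or form. Unlike direct sequencing, a haul won't give an exact endpoint, so I'll record penetration and volume and still write "maximum observed". I'll link any large shells by larval shell or DNA, plot proportions against length, and give ripe size separately. If the trawl only skims, my diagnosis will say that larger, differently shaped individuals may have escaped.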